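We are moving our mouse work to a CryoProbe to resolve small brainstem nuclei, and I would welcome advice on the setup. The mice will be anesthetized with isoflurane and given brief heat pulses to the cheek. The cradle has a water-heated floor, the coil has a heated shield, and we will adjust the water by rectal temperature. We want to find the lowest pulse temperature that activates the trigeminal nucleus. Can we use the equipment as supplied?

Measure under the belly before deciding. A CryoProbe cradle with a heated shield reaches about 40 °C at the belly–floor interface with rectal temperature normal. That is milder than the 45 °C or more found in conventional cradles, but it is still above normal and borders the 40–42 °C at which heat nociceptors in hairless paw skin begin to fire. Nobody has established that it shifts a threshold like yours, but you do not want a second heat source in that measurement.

The size of the hot spot depends strongly on the setup, so work through yours as follows.

1. Find the water temperature needed to maintain the mouse. If about 38 °C or less is enough, keep the cradle.
2. Otherwise, calibrate thin fiber-optic probes at their working position inside the magnet. They can read several degrees low there, enough to make a hot floor look acceptable.
3. Set the shield as you will for scanning and let the rectal reading settle.
4. Record from several places where the belly lies directly over a pipe, and repeat in a few mice. This tells you the contact temperature, which need not be the temperature within the skin.
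5. Keep the equipment if all readings fall within 2 °C of rectal temperature. Replace the cradle if any reaches about 40 °C. Between those limits, make the surroundings warmer and the water cooler, then retest.

The replacement is a custom chamber, which you will need to fit around your coil, with the mouse suspended on a grid. Supply its floor and shell from two separate baths, bring the air to 36.0 °C, and maintain rectum, back and belly at 36.3 ± 0.5 °C. Chamber warming removes the hot spot, although the scalp remains slightly cool even under a heated coil.

Run the cradle test first, and if you find 40 °C, build the chamber before measuring thresholds.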